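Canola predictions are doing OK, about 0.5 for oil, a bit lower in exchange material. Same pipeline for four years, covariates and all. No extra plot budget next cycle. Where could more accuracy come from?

An accuracy of 0.5 with a small drop in less related lines is normal, so expect modest gains.

First I'd get more from the existing phenotypes. Pool all four years through common checks, fit row and column trends, weight line means by their precision, and check for NIR calibration drift. A multi-trait model with protein can help, mainly when candidates have protein records but no reliable oil value.

Testing those covariates costs only an afternoon. If they include marker PCs, family or origin as fixed effects, they may be removing genetic differences that help rank lines even within a new exchange source. Refit without them, keeping trial and design effects. This doesn't always help, so compare both versions by leaving out each source entirely and scoring within it, since random folds can hide the difference.

The best prospect next cycle is reallocating plots. Test more lines with less replication, repeating around 20% at each site and splitting families across sites, so relatives supply the replication. Give some plots to the exchange lines you actually cross with. Your partners' trial records, or NIR on nursery seed, could add information without any new plots. Denser markers and machine learning would come last, as they seldom add much for oil.

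Judge each model change by predicting each year from earlier ones, scoring within families and separately for exchange material, and keep those that help in most years.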